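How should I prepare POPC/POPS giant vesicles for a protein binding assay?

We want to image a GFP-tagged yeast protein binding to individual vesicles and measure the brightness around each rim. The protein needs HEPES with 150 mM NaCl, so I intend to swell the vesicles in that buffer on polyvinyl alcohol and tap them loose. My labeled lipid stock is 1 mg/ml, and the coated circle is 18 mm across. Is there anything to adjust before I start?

Best answer: Use very little lipid, and replace the tapping with gentle pipetting. At your salt concentration, vesicles tend to remain on the film as tightly packed domes. Tapping, which works in low salt, brings them off in bunches, and touching rims will spoil your brightness measurements.

Aim for 1.3 µg/cm². Your circle covers about 2.5 cm², so spread about 3.3 µl of stock uniformly. Vacuum dry for two hours or more, add 1 ml of buffer and wait about an hour. Slowly draw up and expel 200 µl just above the film, taking care not to knock it. Use a cut tip to move the suspension onto glass treated with 3 mg/ml beta-casein for five minutes, which prevents bursting.

If you see bunches of rings after transfer, deposit less next time. Don't sonicate them, since even seconds produce smaller vesicles with tubules and debris.

This advice comes from qualitative observations of DOPC, and your charged mixture may differ. Harvest one chamber by pipetting and a matching one by tapping, then count single, clustered and defective vesicles.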